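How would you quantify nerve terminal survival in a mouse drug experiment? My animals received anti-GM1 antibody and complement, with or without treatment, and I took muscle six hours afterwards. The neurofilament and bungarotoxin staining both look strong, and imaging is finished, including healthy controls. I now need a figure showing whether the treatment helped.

Most people would start by counting endplates that have neurofilament over them. That can miss real protection, because damaged filaments may linger as strongly stained fragments at this time point. Compare a few untreated injured samples with healthy ones to see whether yours do.

If so, score shape on blinded images. Find at least 100 endplates per mouse using only bungarotoxin, and record whether their neurofilament is unbroken, in pieces or missing. Plot the percentage with unbroken, well-defined branches, one point per mouse. Terminals in pieces belong with the missing ones as injured.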